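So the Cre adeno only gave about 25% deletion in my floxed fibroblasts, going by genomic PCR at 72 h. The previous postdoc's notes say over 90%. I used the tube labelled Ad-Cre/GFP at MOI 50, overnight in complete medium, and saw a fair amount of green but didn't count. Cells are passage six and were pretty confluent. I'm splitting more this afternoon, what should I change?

My best bet is that too little active virus reached each cell, because the culture was dense and the old tube may have lost titre. Plate more sparsely today and run a dose series tomorrow.

1. Seed for 40 to 60% confluence at infection, roughly 100,000 to 150,000 cells per well of a six-well plate. Include a spare well to count for the MOI.
2. Use a fresh aliquot if there is one, and check the titre units. An MOI of 50 in particles may be only 1 or 2 in infectious units.
3. Try MOIs of 0, 50, 150 and 500 in infectious units. Fibroblasts have little of the adenovirus receptor CAR and often need a few hundred.
4. Infect in about 0.8 mL of medium with 2% serum for four hours, rocking occasionally. Top up with complete medium and change it the next morning.
5. Count the GFP-positive fraction at 48 hours, ideally by flow. Collect DNA at 72 hours and day five, then choose the lowest dose that deletes well and leaves healthy cells, since excess Cre is toxic.

The GFP count will tell you what to do next. If deletion roughly matches the green fraction, delivery is the limit. Should both stay low at MOI 500, retitre on 293 cells and replace the stock if it is weak. If the titre is fine, premix the virus with polylysine or an adenoviral transduction enhancer, infect a second time after 48 hours, or sort the green cells.

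If nearly everything is green but deletion stays low, check the PCR first. Competing floxed and deleted bands are only semiquantitative, so use qPCR inside the floxed region against an unaffected locus. If that agrees, stain or blot for Cre and get a verified stock if it is missing. In that case, check the map too. If Cre sits between two CMV promoters facing the same way, even a human and a simian one, they can recombine during amplification and leave a GFP-only virus, so compare Cre and hexon copies by qPCR in the old and new stocks.

If these are primary MEFs, passage six is close to senescence, so thaw an earlier vial today too if they look large and flat.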